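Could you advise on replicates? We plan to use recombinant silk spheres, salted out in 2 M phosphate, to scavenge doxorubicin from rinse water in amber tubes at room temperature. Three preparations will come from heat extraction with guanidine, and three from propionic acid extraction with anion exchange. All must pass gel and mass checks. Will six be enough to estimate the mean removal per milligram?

Before counting to six, consider that your material reaches assembly by two different paths, and is checked only beforehand. Identity tests show that the chains are the same, but say little about how they are folded or what they will expose once packed together.

Your scavenger is the packed sphere, so you may have two groups of three. Pooling them would make a systematic difference look like scatter, and the mean would probably overstate what the heat-purified spheres remove. A cleanup based on it could leave drug in the water.

Acid-extracted silk that never meets guanidine can give spheres about twice as negative, which take up around 1.7 times as much doxorubicin. You couldn't guess this from the soluble protein, which is the less negative of the two. Extra beta-sheet in the stock probably changes the packing, though contaminants are possible and the loading evidence is preliminary.

Treat the routes separately, and run a pilot before fixing the number. Measure each preparation's sphere zeta potential in 10 mM NaCl, then leave 1 mg overnight in 1 ml of 25 µg/ml doxorubicin and assay the supernatant. If the acid route removes more, use that stock without further treatment, and set your replicate count from the variation among independent preparations by that route alone.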